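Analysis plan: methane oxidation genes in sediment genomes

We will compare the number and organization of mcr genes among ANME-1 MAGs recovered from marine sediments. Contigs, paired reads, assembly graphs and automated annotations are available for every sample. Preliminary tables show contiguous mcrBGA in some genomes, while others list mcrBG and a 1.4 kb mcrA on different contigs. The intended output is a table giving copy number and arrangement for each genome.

Counts will not be taken directly from annotations. An isolated short mcrA can be an additional copy, with the 1.7 kb operon version reduced to an uncalled fragment at an assembly break. Each MAG with separated genes will therefore be reviewed.

We will first record distances from each mcr gene to the contig ends and examine the short gene's flanks for XerC/XerD-type integrases. Crucially, raw sequence downstream of mcrG will be searched in six frames against complete ANME-1 McrA, with nucleotide alignment for very short tails. Any hit and the short gene will be aligned to a common reference. Junction reads, graph connections, coverage and contig taxonomy will be checked.

An integrase-flanked internal copy plus a terminal fragment covering shared positions will be scored as two probable loci, one within mcrBGA. Complementary pieces running off their contigs will be scored as one plausible split gene. Unsearchable tails will be scored as unresolved, regardless of completeness.

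Because the two-copy arrangement is known only from a few MAGs, we will seek confirmation by PCR or long reads.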